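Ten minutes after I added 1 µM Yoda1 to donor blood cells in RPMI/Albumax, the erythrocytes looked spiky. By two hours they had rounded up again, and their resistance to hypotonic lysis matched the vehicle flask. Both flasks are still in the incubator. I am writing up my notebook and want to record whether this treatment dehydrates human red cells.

Writing "no dehydration" would mistake a delay for an absence. Lysis resistance reflects water loss, which requires potassium loss to exceed sodium gain, whatever the cells' shape. Calcium drives that potassium loss, so RPMI's low calcium probably slows it. Expect matching curves through about 3 hours and separation near 6. That estimate is provisional, so sample both flasks at 6 and 24 hours. Calculate treated minus vehicle half-lysis tonicity, looking for negative values. Check your stock in saline with 2 mM calcium, where 30 minutes should suffice.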